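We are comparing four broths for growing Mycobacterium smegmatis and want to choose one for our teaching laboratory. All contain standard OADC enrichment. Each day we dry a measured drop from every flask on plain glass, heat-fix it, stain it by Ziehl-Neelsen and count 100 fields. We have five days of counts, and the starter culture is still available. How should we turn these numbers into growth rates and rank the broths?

Start with how a count arises:

Count = concentration × drop volume × fraction of smear viewed × fraction retained × fraction visibly stained.

The slope of ln(count) against time gives the exponential growth rate only if the other factors stay constant. Yet heated broth smears shed many cells during staining, despite their albumin. That loss cannot be assumed constant, and your existing counts cannot reveal it.

Retention must therefore be improved first. UV-C after heating makes the albumin in OADC an effective adhesive, probably by cross-linking it. Repeat the series as follows.

1. Spread 40 µL over a 1 cm circle and air-dry it.
2. Heat at 65°C for 2 hours.
3. Irradiate uncovered, smear upward, for 10 minutes in a crosslinker at 3.5 mW/cm², or for at least 4 hours under a closed cabinet's germicidal lamp.
4. Stain and count coded slides, including a medium blank.

UV can weaken acid-fast staining, so check sparse early samples against duplicates shielded with dark paper. Then fit the exponential-phase slopes and compare broths across replicate flasks.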